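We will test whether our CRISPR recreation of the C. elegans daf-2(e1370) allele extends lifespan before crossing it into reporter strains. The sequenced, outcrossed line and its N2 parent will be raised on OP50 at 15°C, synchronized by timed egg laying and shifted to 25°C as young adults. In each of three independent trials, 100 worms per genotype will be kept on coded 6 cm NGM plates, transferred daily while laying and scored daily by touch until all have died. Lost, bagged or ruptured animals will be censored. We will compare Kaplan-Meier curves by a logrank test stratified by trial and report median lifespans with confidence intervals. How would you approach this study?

The first concern with a temperature-sensitive daf-2 allele is whether the animals reach the assay at all. Larvae carrying e1370 arrest as dauers at 25°C, which could leave only an unrepresentative group of adults. Raising them at 15°C and shifting them as young adults places the restrictive temperature after that decision. Mutants may develop more slowly, but shifting by stage gives both genotypes a comparable starting point.

Animals can then leave the experiment by crawling off, rupturing or bagging. Internal hatching can be appreciable in e1370 at 25°C, so censoring may be unequal. However, bagging falls mainly in the reproductive period, and even losing a third of the mutants would leave about 200 deaths to observe. The result describes animals that escape those fates, and their removal is unlikely to manufacture an extension of the expected size, roughly twofold. Adding FUdR would introduce its own effects on physiology.

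Progeny could be mistaken for long-lived parents, but daily transfer during laying prevents this, and any late mutant offspring should arrest as recognizable dauers. Conversely, sluggish mutant adults could be scored dead too soon. Testing by touch guards against that, and any remaining error would tend to understate the extension. Following every animal to the end also preserves the long tail of the curve.

Finally, a background mutation could alter survival. Sequencing, outcrossing and comparison with the parental N2 make this an unlikely explanation for the very phenotype the edit predicts, and they are sufficient for deciding whether to begin crosses.

None of these risks seems likely to mislead, so the study should go ahead as planned. A clear extension across the three trials would justify the reporter crosses with high confidence.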